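Dear colleague,

An extension on a protein brings its own bulk and charge, and may change what that protein does. People who screen for yeast genes that rescue a defect in extra copies can learn this painfully. A clone encoding a few foreign residues at the protein's end rescues, and so does a tagged version, but the normal protein does nothing. Why remains unknown. Both modified versions were really new alleles, which brings me to your proposal.

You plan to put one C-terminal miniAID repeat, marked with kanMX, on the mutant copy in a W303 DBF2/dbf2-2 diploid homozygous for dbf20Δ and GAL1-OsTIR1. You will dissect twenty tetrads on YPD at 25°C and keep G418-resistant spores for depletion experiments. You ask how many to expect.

Your repeat is their foreign tail, and your spores, like their rescue test, make growth depend on the modified protein. The diploid's good copy will hide any effect until then. Their tail happened to help, but yours sits on a weakened kinase and is known to be lethal in dbf2-2 dbf20Δ cells, probably because activity falls too low. Expect at most two living spores per tetrad and essentially no resistant ones. You could easily blame your dissection.

Choosing the short tag buys you nothing, since one repeat and three both kill without galactose or auxin. Nor can you drop the tag, as they can. Please introduce CDC14-TAB6-1 into the diploid first. This dominant allele eases Cdc14 release, the essential step downstream of Dbf2. Then tag with three repeats, dissect, and confirm both the bypass and dbf2-2 by sequencing. Tagged spores with the bypass grow efficiently, and still stop at 30°C on 2% raffinose, 1% galactose and 0.1–0.25 mM auxin.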